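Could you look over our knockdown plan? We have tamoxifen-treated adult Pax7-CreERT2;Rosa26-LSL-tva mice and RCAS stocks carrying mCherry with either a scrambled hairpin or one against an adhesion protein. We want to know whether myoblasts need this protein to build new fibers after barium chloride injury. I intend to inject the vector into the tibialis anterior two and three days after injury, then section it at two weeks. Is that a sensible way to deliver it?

Yes, go ahead with local injection. Delivery needs rethinking when the question is whether a gene keeps satellite cells quiescent, since damage would activate them by itself. In that case, repeated tail-vein doses of concentrated RCAS can label enough cells in untouched muscle, although labs have had mixed success and you would need a pilot.

Your question concerns repair after barium chloride, so the injury belongs in the experiment. Myoblasts divide vigorously on the days you chose, which suits this vector.

Randomize mice to the two stocks, and match the injury, vector dose and injection volume. Take a few animals early to check that myoblasts are labeled and that the protein is reduced. Include injected mice lacking TVA to assess background. At two weeks, stain for laminin and measure the size of mCherry+ fibers with central nuclei, along with the number of labeled cells that remain unfused. Compare groups using one value per mouse for each measure. Expect labeled fibers in the scrambled group too, because fusion is a normal part of regeneration.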